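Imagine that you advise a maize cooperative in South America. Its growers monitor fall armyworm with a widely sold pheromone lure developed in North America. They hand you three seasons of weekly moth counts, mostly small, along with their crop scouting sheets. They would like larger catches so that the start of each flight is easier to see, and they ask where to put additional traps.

Your first move should be to ask what their female moths emit. A species name on a packet doesn't guarantee a match, because pheromone production and response can vary geographically. Extra traps would simply repeat any mismatch.

So obtain a local emission profile, or collect volatiles from calling females and have them analyzed. Build a blend from that profile. Then make versions that each omit one component, including the famous one. It may prove essential, but let the moths settle that. For spruce beetles in New Brunswick, a locally matched blend lacking the classic ingredient, frontalin, can catch several times as many as the regional product. That evidence is narrow, and it cannot predict your gain in maize.

To find out, put every candidate and the commercial lure in each of about ten blocks, with positions randomized and hardware identical. Identify the moths, since a changed blend may attract other species. Fit a Poisson mixed model, count ~ lure + (1 | block), check overdispersion, and compare lures with Tukey adjustment. Only then decide how many traps to add.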